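Dear student,

When something is missing from a preparation, where do you look? Chemists strip fat from tissue extracts by shaking them with hexane and watery methanol, then discarding the hexane. Ceramides, lipids that they want, partly enter that layer, and so read low while other lipids look fine.

Immunologists who label human blood cells overnight with a perfluorocarbon emulsion can find monocytes strangely rare, despite good viability. Possibly these stay on the plastic, though they may merely lose their marker. In both cases, a respectable product says little about what was left behind. Now to your project.

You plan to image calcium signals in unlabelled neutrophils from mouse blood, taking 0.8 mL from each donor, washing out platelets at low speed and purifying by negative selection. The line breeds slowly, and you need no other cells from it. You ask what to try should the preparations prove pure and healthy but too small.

You also keep one fraction on trust, and any target resembling the rejected material can depart with it. Your bead fraction is the hexane, and your likely ceramides are neutrophils with platelets stuck to them. These are common in mice, survive washing and lower recovery, probably through removal during selection. Good viability would no more reveal this than it reveals the missing monocytes.

The chemist can adjust a solvent, but your remedy lies in the donor: deplete its platelets before bleeding. Once approved, inject about 2 µg/g anti-GPIbα intravenously, several hours to a day ahead, and confirm by CD41 that fewer than a tenth remain. Hope for two to three times the cells, although support is slight. Count neutrophils before and after selection, include isotype controls, and switch if recovery rises without shifting CD62L, CD11b or calcium responses.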